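An amyloid researcher would naturally assume that, if an inhibitor of cluster formation on fibrils abolishes some clusters' activity, they formed on fibrils. Yet the inhibitor can also disarm clusters made from free protein. Any blocker with a second action can make one route seem responsible for another's output.

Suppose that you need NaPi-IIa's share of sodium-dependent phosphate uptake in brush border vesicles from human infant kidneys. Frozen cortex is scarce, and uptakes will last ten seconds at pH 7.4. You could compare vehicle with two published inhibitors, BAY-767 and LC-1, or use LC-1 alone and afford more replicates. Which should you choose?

LC-1 corresponds to the amyloid inhibitor, NaPi-IIa to the fibril route, and NaPi-IIb/c to the overlooked source. Because LC-1 blocks all three SLC34 transporters, using it alone overstates NaPi-IIa by roughly 20–40 percentage points in human vesicles. Replication cannot remove that bias. Choose both drugs, since BAY-767 is selective for NaPi-IIa.

1. Titrate each up to its solubility limit of 100 µM. Look for plateaus, because incomplete block by BAY-767 understates NaPi-IIa.
2. Run vehicle, BAY-767 and LC-1 in triplicate in NaCl and KCl, all with 1% DMSO.
3. Call the respective NaCl-minus-KCl values V, S and P, and confirm that V ≥ S ≥ P within error.
4. Assign (V − S)/V to NaPi-IIa, (S − P)/V to NaPi-IIb/c and P/V to non-SLC34 transport.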